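Pelleting filtered culture fluid is meant to show whether the protein Gag has assembled into non-infectious particles. Yet a mutant that builds no recognisable particles can give a convincing band, probably because clumps on membrane scraps spin down as well. The general difficulty is that detecting a protein does not establish its assembly state.

**Exercise**

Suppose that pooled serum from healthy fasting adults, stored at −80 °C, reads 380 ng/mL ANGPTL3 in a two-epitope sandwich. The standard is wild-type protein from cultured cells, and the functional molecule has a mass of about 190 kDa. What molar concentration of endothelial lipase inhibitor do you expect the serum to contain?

**Solution**

Dividing 380 by 190 gives 2 nM, but assigns the whole signal to one assembled form. If unassembled material also responds, that answer is too large. The sandwich corresponds to the pellet, and serum monomer to the stray Gag. It is a particular fact about ANGPTL3 that apparently inactive, full-length monomer dominates serum, although the standard is mostly inhibitory trimer. Expect less than 1 nM, possibly much less.

Finding the actual value needs no microscope. Use the same monoclonal for capture and detection, so that a monomer's only epitope is already occupied when the detector arrives. Verify this on size-exclusion fractions of serum, where an early peak should rise with a wild-type spike and barely move with a monomeric L124A spike. Then divide the trimer reading by 190.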